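A yeast geneticist expects a library knockout to behave like a new one. Yet the library strain may survive drug stress that kills the fresh mutant, probably because regrowth has favoured compensating mutations.

Likewise, in dividing T cells infected with an HIV reporter, integrated copies decline over time, probably because cells with active virus are outgrown while silent copies persist. Both populations drift towards their least encumbered members.

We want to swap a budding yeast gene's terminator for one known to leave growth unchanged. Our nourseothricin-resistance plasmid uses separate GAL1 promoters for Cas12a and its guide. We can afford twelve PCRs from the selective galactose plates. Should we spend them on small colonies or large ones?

Here too, costly activity precedes a choice among growing cells, so escapees can dominate the sample.

| Case | Cost | Probable winners |
|---|---|---|
| Library | Missing gene | Compensated mutants |
| T cells | Viral expression | Cells with silent copies |
| Editing | Nuclease and repair | Cells whose promoters recombined, removing editing machinery |

Screening the winners would make the swap seem harder than it is.

Choose small colonies. With two GAL1 promoters, large ones tend to be poorly edited even when the edit is harmless, whereas with one promoter size has no demonstrated value. Use uncrowded plates, allow four to five days at 30°C, and test twelve small colonies with primers outside the donor arms. Sequence the clean positives.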